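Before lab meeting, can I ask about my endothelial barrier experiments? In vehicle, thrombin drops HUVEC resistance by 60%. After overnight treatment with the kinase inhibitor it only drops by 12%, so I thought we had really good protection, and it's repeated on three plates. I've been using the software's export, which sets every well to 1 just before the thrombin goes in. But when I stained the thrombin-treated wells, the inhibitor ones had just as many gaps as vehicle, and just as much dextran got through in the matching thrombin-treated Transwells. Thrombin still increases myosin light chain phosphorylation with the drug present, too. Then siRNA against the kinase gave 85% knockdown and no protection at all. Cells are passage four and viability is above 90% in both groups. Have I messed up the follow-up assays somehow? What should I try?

Your follow-up assays are probably fine. I suspect the inhibitor lowers resistance overnight, leaving little for thrombin to take away, and setting every well to 1 hides that. For example, a fall from 1,500 to 600 ohms is 60%, while 680 to 600 is 12%, yet both monolayers end up equally leaky. That would fit the gaps, dextran, myosin phosphorylation and siRNA, and it would repeat on every plate.

Before lab meeting, export the raw resistance from all three plates. Compare the groups before drug if you recorded it, just before thrombin, and at the lowest point afterwards, alongside a cell-free well. If the inhibitor wells start lower and end at about the same level as vehicle, there is no protection. Good viability doesn't exclude this, because living cells can have poor junctions and detached cells often go uncounted.

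Next, run the staining and Transwells with vehicle and inhibitor, each with and without thrombin. The inhibitor-only condition is the one you need most. Stain for VE-cadherin and actin, and count nuclei, since fewer cells would suggest detachment or slowed growth, while normal numbers with gaps would suggest junction damage.

If the baseline is down, let resistance plateau before dosing, then try a 30 to 60 minute pretreatment across a threefold dilution series. Judge protection only at doses that leave the baseline intact. Check the raw siRNA baselines too: if they're normal, the drug's damage may be off-target, which a structurally unrelated inhibitor would help test.

If the raw baselines actually match, check timing. Thrombin's effect usually peaks within about 30 minutes, so the drug could be delaying a drop that your other assays catch later. Look at the full traces and sample all assays at matched times.

For the meeting, I'd show the raw and normalized traces side by side.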